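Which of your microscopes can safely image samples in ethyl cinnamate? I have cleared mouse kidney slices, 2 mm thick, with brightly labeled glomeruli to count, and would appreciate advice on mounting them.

I can't tell which microscopes your facility has, so ask the manager to approve both instrument and objective for ethyl cinnamate (ECi), which attacks some plastics, seals and lens cements. My first choice would be a light sheet built for organic solvents, such as an UltraMicroscope, or a mesoSPIM with a glass cuvette.

An inverted confocal with a dry 4x to 10x objective also works well, provided the sample is sealed in. Choose a working distance of about 4 mm or more. Glomeruli are roughly 70 microns across, so 2 to 3 micron pixels and 5 to 10 micron steps are plenty. Never dip an unapproved lens.

For the confocal, mount slices in fresh ECi in a glass or metal chamber with a coverslip bottom, using a 2 mm PTFE spacer and a second coverslip on top. Avoid polystyrene dishes and nail polish, and leak test any sealant with ECi overnight. For light sheet, clamp the slice gently in a resistant holder. Keep samples at room temperature, since ECi freezes in the fridge.

If signal fades with depth, image from both faces. Dry objectives compress apparent depth, so multiply confocal z spacing by about 1.56 before calculating volumes, and count in 3D so each glomerulus is scored once.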